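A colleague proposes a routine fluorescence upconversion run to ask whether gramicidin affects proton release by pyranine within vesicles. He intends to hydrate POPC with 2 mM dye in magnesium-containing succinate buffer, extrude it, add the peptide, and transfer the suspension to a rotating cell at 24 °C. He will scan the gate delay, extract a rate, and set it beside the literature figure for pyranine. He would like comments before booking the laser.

Separate the vesicles from the unencapsulated dye before measuring anything, and do the same for a peptide-free batch. As planned, nearly all the pyranine will be outside the vesicles, where its signal will swamp the slower decay within.

Cleaning up the sample while keeping the literature comparison would create a different error. Pyranine inside such vesicles has an apparent transfer rate near half the aqueous 9 ns⁻¹, and gramicidin would get the blame. Upconversion's sharp time resolution solves neither problem.

I recommend this sequence:

1. Hydrate 5 mg POPC in the buffer with 2 mM pyranine, and extrude through 100 nm pores.
2. Divide the suspension. Incorporate gramicidin into one half and give the other the same solvent treatment.
3. Pass each half through its own Sephadex G-25 NAP-10 column, eluting with dye-free buffer.
4. Pump at 400 nm and gate the 470 nm emission.
5. Fit the initial decay, including the measured instrument response. Seeding the rate near 5 ns⁻¹ is a reasonable first attempt, provided it stays adjustable.
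6. Calculate the ratio of the gramicidin rate to the peptide-free rate.

On this setup, also run dilute dye in water and lipid-free loading solution at the internal pH, the latter in a thin cell, and fit everything alike. Should water come out well under 9 ns⁻¹, fix the response or fitting first. Should both solutions and the vesicles all give about 9 ns⁻¹, even after a second column, that value is usable. Otherwise, keep the measured vesicle rate.

The write-up should not attribute the slowing to lipid binding, which is unproven. Loading solution that is just as slow would offer an explanation without membranes, and slowing unique to vesicles would point only as far as encapsulation. Book the laser, with the column step and the peptide-free reference added.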